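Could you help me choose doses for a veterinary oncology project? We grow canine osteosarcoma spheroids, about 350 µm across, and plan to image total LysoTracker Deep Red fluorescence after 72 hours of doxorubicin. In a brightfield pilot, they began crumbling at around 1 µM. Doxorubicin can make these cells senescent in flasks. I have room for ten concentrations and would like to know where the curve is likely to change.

Most people would cluster doses around 1 µM, expecting senescence to keep the signal high until the spheroids crumble. That risks missing most of the decline. Deep Red labels the living outer layers, so its total follows viable tissue. Arrest may brighten a spheroid slightly, but the lost growth outweighs this.

Plan for a falling curve whose midpoint could lie severalfold below the crumbling dose. Run ten threefold dilutions from 10 µM to about 0.5 nM, plus vehicle, and try to keep controls under 450 µm.

Include a caspase-3/7 probe with the drug. At 72 hours, add 20 nM Deep Red and image once uptake levels off, at roughly eight hours. Then measure ATP in those wells. Normalize both signals to vehicle and fit descending sigmoids, allowing two steps if arrest and killing separate.

The evidence for this behavior is narrow and comes from human prostate cancer spheroids. Doxorubicin can also accumulate in lysosomes, so check that the two EC50 values agree within about twofold before relying on the dye.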